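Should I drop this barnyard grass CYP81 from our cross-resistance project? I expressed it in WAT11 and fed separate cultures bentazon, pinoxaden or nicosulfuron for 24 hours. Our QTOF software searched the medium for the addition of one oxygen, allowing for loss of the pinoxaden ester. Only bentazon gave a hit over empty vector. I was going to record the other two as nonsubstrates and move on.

Searching for one added oxygen is the standard screen, but it assumes that the first product survives until harvest. Pinoxaden's benzylic alcohol can be oxidized onward, whether by the P450 or by host enzymes. Reductases can reverse aldehyde formation, but the acid is effectively a dead end.

Reopen your files and extract the acid at [M+H]+ 347.160, your likeliest product at 24 hours. Check the aldehyde (331.165) and alcohol (333.181) too. Inspect the traces yourself, since a small peak may fall below the software's threshold. Require an excess over empty vector, plus supporting MS/MS or a standard. This pattern has had little testing across conditions, and sampling within the first six hours may reveal the alcohol.

Keep nicosulfuron open as well. Cultures that readily oxidize bentazon can miss nicosulfuron hydroxylation that microsomes reveal. Poor uptake is a possible but unproven explanation. Test microsomes with whichever herbicides remain negative, and resolve disagreements by matching doses and measuring uptake. Microsomes have false negatives of their own, so reserve "no activity detected" for herbicides that fail in both systems.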